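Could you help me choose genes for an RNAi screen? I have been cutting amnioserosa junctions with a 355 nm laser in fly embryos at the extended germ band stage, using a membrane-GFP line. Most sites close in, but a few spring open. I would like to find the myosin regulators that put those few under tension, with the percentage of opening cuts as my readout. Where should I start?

Amnioserosa nuclei often extend beneath junctions, and cuts that strike them tend to open as though tensed. Your screen could therefore select genes that merely alter nuclear position, so validate the readout first.

Cross in a red histone marker, since membrane-GFP does not show nuclear damage directly. Image down through each target, checking the neighbours' nuclei too, and image again after firing. The evidence is correlative, so compare sites clear of nuclei with deliberate hits, scoring damage without seeing the movement. Start screening only if opening persists with nuclei intact. Until then, your existing openings remain unexplained.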